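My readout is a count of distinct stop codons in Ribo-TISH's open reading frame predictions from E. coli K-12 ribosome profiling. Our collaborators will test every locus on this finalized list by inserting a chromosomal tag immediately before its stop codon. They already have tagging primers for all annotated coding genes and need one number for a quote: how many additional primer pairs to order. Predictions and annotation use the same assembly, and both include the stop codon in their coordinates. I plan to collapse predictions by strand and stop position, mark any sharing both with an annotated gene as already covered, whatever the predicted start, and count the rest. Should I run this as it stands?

The quote depends on how many new insertion sites there are, so the question is whether strand and stop position identify a site uniquely. Ribo-TISH was built around eukaryotic transcripts, where splicing and multiple chromosomes complicate that correspondence. E. coli K-12 has one chromosome and unspliced coding genes, so a strand and stop position fix both the reading frame and the flanking sequence used for tagging.

Start assignment is less secure in bacteria, but it does not affect this count. Extensions, truncations and internal in-frame starts that share an annotated stop all use the existing primers. The tag alone may not distinguish their products, but another pair at the same site would not help. An overlapping frame with a different stop, or one on the opposite strand, needs its own insertion and is correctly counted.

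Dense operons could produce false predictions, and tagging inside an overlapping gene could disrupt it. Those would matter when choosing candidates, but the list is final and every locus will be tested. The same reasoning covers recoding and pseudogenes. A prediction ending at a selenocysteine codon or at the internal stop in prfB specifies a different site from the annotated end, so it needs another pair. Pseudogene predictions also count as new, since the existing primers cover coding genes.

That leaves the match itself. The shared assembly and inclusion of the stop codon remove two sources of disagreement, though they do not settle numbering. Ribo-TISH reports zero-based, half-open intervals, whereas GFF and GTF annotations are one-based. Comparing those directly would shift the lower coordinate, which is the stop end on the minus strand, and make covered genes on that strand look new.

Run the plan as described, reading both files into the same coordinate convention. The number of unmatched stops is the number of additional primer pairs to order.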